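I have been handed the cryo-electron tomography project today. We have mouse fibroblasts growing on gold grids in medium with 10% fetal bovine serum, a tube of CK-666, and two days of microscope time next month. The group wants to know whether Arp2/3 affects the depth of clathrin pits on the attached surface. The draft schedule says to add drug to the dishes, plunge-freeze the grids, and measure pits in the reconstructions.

My main concern is the medium. Cells keep a lot of branched actin when CK-666 is added in 2–10% serum, whichever microscope I use afterward. I could see normal pits simply because their networks survived.

I will therefore drop to 0.1% serum for about 18 hours, then give 200 µM drug for 4 hours at that same serum level. Starvation alone favors flat lattices, so my reference must be equally starved grids with matching DMSO. I will also freeze some fully fed cells. I must avoid any rinse in warm growth medium, which could bring branches back in half a minute.

The support for these conditions is qualitative and comes from replicas, so my tomograms have to show that they worked. Before measuring depth, I will count the fraction of pits touching branched filaments in each group. A retracted cell edge cannot tell me that. Controls should have branches, and most treated pits should have none. If many keep them, I cannot interpret an unchanged depth.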